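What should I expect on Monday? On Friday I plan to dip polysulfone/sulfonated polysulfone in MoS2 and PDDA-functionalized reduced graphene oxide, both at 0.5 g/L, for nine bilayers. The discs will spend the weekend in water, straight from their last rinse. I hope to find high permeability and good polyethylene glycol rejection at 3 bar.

You are trusting a fresh attachment to last through a change of bath. Layers that hold during preparation can let go afterwards, as cultured intestinal glands do in magnesium-free buffer, probably because their adhesion proteins need that ion.

Your film relies on charge attraction, which may not last the weekend. Bare patches would barely change permeability but would give poor rejection, making the material seem inherently leaky.

Never-dried MoS2 coatings can peel off this support in water, so dry Friday's discs at 60 °C for 10 minutes before storing them. Do not dehydrate the support. With your nanosheet polycation, expect to lose about a fifth of the permeability. On Monday, look for floating brown film before measuring rejection.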